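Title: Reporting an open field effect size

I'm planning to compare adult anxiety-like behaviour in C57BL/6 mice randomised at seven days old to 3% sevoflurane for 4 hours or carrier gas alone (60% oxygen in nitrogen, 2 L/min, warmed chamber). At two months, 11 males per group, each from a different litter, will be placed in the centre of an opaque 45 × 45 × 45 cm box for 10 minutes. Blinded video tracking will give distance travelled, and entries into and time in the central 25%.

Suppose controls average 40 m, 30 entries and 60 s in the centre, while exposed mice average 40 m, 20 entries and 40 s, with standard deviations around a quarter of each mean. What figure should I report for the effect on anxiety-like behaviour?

Let's first ask whether the centre measures could just reflect movement, since a mouse that walks less will cross the centre less. To explain a one-third fall in entries that way, we would need roughly a third less travel. Both groups cover 40 m, with a 95% interval on the difference of roughly ±9 m, and entries fall from 0.75 to 0.50 per metre. So locomotion is a poor explanation: the mice move as much but use the centre less.

We also start each mouse in the centre, so initial freezing could add to its centre time. That would have to differ by about 20 s between groups to explain our result, whereas mice usually leave within seconds. It would not explain ten fewer entries either.

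Now we can size the effect. Centre time falls from 60 to 40 s, with standard deviations of about 15 and 10 s. The pooled standard deviation is 12.7 s, giving Cohen's d of about 1.6, or Hedges' g of 1.5. With 11 independent litters per group, the standard error of the difference is about 5.4 s.

We should report that sevoflurane-exposed males spent 33% less time in the centre, a reduction of 20 s (approximate 95% confidence interval 9 to 31 s; g about 1.5), consistent with increased anxiety-like behaviour. Alongside it, we give the 33% fall in entries and the unchanged distance. The percentage describes centre time, so we should avoid calling it 33% more anxiety.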